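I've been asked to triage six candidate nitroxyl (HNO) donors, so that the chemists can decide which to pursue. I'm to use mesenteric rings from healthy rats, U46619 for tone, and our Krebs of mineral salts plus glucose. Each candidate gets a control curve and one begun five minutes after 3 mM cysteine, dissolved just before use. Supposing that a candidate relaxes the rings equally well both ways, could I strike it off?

Anyone would ask whether the cysteine stock had oxidised in storage, but mine won't have been stored.

What bothers me is that I'd be rejecting things because an interceptor did nothing, with no sample in the run that it ought to intercept. A short-lived species can react with traces of other material in the liquid. If the product gives the same signal and ignores the interceptor, a true hit looks exactly like a miss.

For me, that trace material would be copper, since our recipe has no chelator, and the product would probably be nitric oxide. The mechanism isn't settled, but my errors would be false negatives, and the chemists might abandon their best donor.

So I couldn't strike anything off. In this buffer and these arteries, cysteine can leave even the established donor Angeli's salt uninhibited, and neither 3 mM nor a five-minute incubation protects against that. Nor could I lean on results from diabetic rings, where it can work in identical buffer.

EDTA restores the inhibition, so I'll make every batch with 26 µM and confirm that this is enough by running Angeli's salt, with and without cysteine, in parallel. Candidates whose curves move right or plateau lower will go forward as plausible, unproven HNO donors. I'll count unchanged curves against a candidate only when Angeli's salt is inhibited alongside it.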